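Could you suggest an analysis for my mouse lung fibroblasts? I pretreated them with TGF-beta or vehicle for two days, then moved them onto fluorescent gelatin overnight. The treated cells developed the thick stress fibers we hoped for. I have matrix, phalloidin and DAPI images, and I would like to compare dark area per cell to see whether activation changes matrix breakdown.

Your activated fibroblasts may pull hard enough to tear the coating, and dark area would then overstate their proteolysis. Before processing anything, examine raw gelatin beside phalloidin in both groups. With labels hidden, outline sharp gaps bordered by bright, bunched material. Exclude those gaps and folds from background estimation and thresholding, then divide digested area by nuclei in the remaining regions. Report torn area and excluded cells separately. Appearance is an unvalidated guide, so repeat with GM6001 if you are unsure. Metalloprotease digestion should fade, while mechanical gaps should persist.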